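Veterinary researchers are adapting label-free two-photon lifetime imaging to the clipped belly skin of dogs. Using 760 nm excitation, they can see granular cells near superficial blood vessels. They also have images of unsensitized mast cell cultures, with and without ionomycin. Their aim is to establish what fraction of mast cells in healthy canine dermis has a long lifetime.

**Most people would first tune the settings on cultures and then count the bright cells in skin. Why is that risky?**

Resting, long-lifetime cells are the brighter ones in unsensitized human cultures. In living human dermis the ranking flips, with short-lifetime cells giving about 2.5 to 2.7 times more light. If dogs are similar, many long-lifetime cells could go unrecorded. The human ratio comes from one instrument and must be remeasured in dogs.

**How should the team choose its settings?**

Run a pilot in living canine skin, deliberately inspecting faint cells in gaps in the collagen second-harmonic image. Check size, shape and granularity, because other immune cells have overlapping lifetimes. Compare both lifetime groups at equal depth and equal, safe power. Put the threshold low enough to admit the dimmer group, and multiply the pilot time by the required photon count divided by that group's binned count.

**What would reveal an incomplete count?**

Image some fields again, collecting for longer and accepting fainter objects. An increase in the long-lifetime fraction shows that the original settings were selectively losing those cells.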